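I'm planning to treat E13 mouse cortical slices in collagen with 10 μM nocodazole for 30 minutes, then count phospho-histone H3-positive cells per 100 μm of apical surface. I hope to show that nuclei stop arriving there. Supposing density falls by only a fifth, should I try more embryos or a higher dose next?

Both options keep a denominator that your treatment may alter, and that can shift a score unaided. In zebrafish editing, a guide modification improves the proportion of edits that are exact mostly by reducing faulty ones, with no detectable gain in exact edits.

Your denominator may move the other way. Nocodazole can thin the wall and lengthen its surface 1.2–1.3-fold, enough to explain your whole supposed migration defect.

Labs report mixed results, so measure this next. Trace between the same apical landmarks before and after dosing, and divide the treated fold change by the vehicle's. Multiply treated density by that number. If a deficit remains, track nuclei live, since delayed mitotic exit also affects the count.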